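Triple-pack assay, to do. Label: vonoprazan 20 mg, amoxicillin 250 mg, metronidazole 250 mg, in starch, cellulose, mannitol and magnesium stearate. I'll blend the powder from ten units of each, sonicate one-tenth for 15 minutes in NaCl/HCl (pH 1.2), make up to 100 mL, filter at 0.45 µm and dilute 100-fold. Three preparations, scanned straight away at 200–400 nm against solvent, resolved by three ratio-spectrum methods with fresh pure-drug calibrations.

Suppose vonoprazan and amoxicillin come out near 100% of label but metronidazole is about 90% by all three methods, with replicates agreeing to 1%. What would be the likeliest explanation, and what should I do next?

The final solution nominally contains 25 µg/mL each of metronidazole and amoxicillin and 2 µg/mL of vonoprazan. All three methods use the same spectra, so their agreement cannot exclude a shared difference between sample and standards.

One difference is that the sample's amoxicillin has been sonicated in acid, where its β-lactam ring slowly opens and gives products absent from fresh standards. However, the missing metronidazole corresponds to roughly 0.09 absorbance units near 277 nm, more than vonoprazan's entire contribution there. Modest degradation over 15 minutes is unlikely to cause that much distortion while leaving both weaker absorbers at 100%.

Another is pH. Metronidazole has a pKa near 2.5, and its maximum moves from about 277 to 320 nm on deprotonation. Losing a tenth of the protonated form would require a final pH of roughly 1.7. The powder consumes some acid in the stock, but hundredfold dilution in the same medium restores pH 1.2. Dilution with water would matter, although it would produce an obvious band at 320 nm.

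Finally, only the sample meets excipients and a filter. These would have to retain about 25 mg of metronidazole. At 2.5 mg/mL it is well below its solubility in acid, and these largely neutral excipients have little capacity for such a small, hydrophilic cation. Full recovery of the much scarcer vonoprazan also argues against adsorption or general handling loss.

The likeliest explanation is therefore that the blend really contains about 225 mg of metronidazole per unit, pointing to low tablet content. The next step is to assay fresh metronidazole tablets from the same lot on their own, by HPLC or the pharmacopoeial method, against an independently weighed standard and with a spike added before extraction. About 90% with full spike recovery would confirm the shortfall for comparison with the product specification. About 100% would point back to the original blending, extraction or calibration.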